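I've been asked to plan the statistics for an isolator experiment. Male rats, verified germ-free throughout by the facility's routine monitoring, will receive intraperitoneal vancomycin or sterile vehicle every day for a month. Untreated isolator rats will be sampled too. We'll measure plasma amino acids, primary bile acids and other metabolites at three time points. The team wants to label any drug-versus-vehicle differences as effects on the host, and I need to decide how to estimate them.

I would hesitate over that label in conventionally housed rats. There, repeated intraperitoneal vancomycin brings down plasma hippuric acid and secondary bile acids, partly as oral dosing does, and it is an open question whether bacteria are involved. I couldn't simply declare such a group a host-only baseline.

These rats are germ-free for the whole experiment, though. Wherever the drug travels, there are no gut bacteria for it to act on. Even finding it in feces would leave my interpretation unchanged, so I have no reason to add that assay. The team's reading is sound.

I'll divide each measurement by the median for this study's untreated rats on the same day and take log10. Treatment and day will be fixed effects, and animal will be a random effect to account for the repeated bleeds. The contrast I need is injected drug minus injected vehicle, converted back to a fold change. I'll write the plan that way and describe the results as host effects of vancomycin in germ-free rats.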